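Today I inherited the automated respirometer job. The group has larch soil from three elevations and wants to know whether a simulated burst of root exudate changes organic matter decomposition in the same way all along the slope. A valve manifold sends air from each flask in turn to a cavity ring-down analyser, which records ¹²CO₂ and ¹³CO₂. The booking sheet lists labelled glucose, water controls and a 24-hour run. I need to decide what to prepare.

What will the analyser actually tell me? Taking A as atom% ¹³C, I get native CO₂ from total CO₂ × (A_glucose − A_amended)/(A_glucose − A_control). That would be enough if they only wanted the day's carbon loss. But cells can turn to glucose for energy and keep taking organic matter apart for nitrogen. The native trace could dip while gross nitrogen release goes up severalfold, and more frequent gas readings would never reveal it.

So I need ¹⁵N pool dilution running on the bench at the same temperature and moisture. Simply following ammonium would confuse production with uptake.

For every flask, including controls, I'll prepare three companions. If ports allow, I'll spread glucose doses over about 20–1,300 mg/kg. First I'll rehearse the strongest dose and bring the harvests forward if ammonium nearly disappears.

Companions get their glucose or water plus 99 atom% ¹⁵NH₄Cl, stirred in well at about 3 mg N/kg. I must keep that low to avoid satisfying the nitrogen demand I'm investigating. I'll harvest one straight away, one at 4 hours and one at 24, and integrate the gas record over the same windows. Each 10 g sample gets an hour's shaking in 50 mL of 1 M KCl, then filtration and about three days of MgO diffusion onto an acid trap.

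The traps give me ammonium-N per soil mass, M, and ¹⁵N atom% excess, E. Gross mineralisation over time t is [(M₀ − Mₜ)/t] × ln(E₀/Eₜ)/ln(M₀/Mₜ), reducing to (M/t) × ln(E₀/Eₜ) for an unchanged pool. I'm assuming steady rates and no recycled label, so I'll compare early and late rates and won't extend the run.

At each elevation I'll plot both amended-minus-control differences. Where they agree, I can speak more confidently. Where carbon goes down and nitrogen goes up, I'll write "decoupled" and won't infer a slowdown. Biomass turnover or a preference for nitrogen-rich compounds would remain possible explanations. Support for this behaviour is slim, so I'll check whether it fades in our more fertile soils, and I'll leave long-term storage out of the report.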